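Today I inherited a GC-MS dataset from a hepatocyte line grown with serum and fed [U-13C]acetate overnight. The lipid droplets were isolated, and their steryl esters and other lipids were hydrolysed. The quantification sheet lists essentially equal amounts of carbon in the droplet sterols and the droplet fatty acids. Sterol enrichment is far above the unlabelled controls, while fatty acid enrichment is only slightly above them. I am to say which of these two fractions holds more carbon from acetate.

Excess enrichment is tracer carbon divided by all the carbon in a pool. That would worry me if the fatty acid pool were much larger, because equal incorporation could then sink towards natural background and I would want a 14C measurement. Here the two fractions contain the same amount of carbon, so their denominators match and the enrichments compare directly. I will subtract the unlabelled values, compare the excesses with their replicate errors, and report that the droplet sterols hold more acetate carbon. The existing data are enough for that.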